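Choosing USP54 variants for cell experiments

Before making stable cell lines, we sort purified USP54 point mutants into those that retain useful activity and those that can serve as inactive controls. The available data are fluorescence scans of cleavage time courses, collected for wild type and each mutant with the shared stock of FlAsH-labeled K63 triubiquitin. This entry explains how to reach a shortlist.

The usual approach is to rank the scans and retest slow mutants with more enzyme, but FlAsH itself impairs USP54. A partly active mutant could look dead, and extra enzyme conceals the interference. Normalizing to wild type is unsafe because the effect may not be equal across variants.

1. Retest wild type and mutants on unlabeled chains by Coomassie, and set enzyme concentrations there. This gives rough rates free of dye effects.
2. For fluorescence, rebuild the chains with one C-terminal cysteine on the proximal ubiquitin. Desalting the old stock may fail because bound dye could be responsible.
3. Attach TAMRA–maleimide, using 1.1 equivalents in PBS with 1 mM TCEP for one hour at room temperature. Quench with 5 mM DTT, then clear leftover dye by dialysis and size exclusion.
4. Confirm that labeled and unlabeled chains disappear equally fast, since any label can interfere.
5. Fit each variant's remaining triubiquitin fraction to exp(−k_obs·t) under matched conditions. Shortlist from these apparent rates so that the choice reflects the mutations.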